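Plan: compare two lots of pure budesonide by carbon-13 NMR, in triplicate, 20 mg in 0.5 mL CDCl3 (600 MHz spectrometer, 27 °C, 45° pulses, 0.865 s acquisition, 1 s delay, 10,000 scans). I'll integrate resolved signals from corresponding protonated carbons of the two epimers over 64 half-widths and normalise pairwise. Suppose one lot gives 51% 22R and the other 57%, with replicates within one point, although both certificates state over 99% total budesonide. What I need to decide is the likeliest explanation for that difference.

I start with what each integral measures: the amount of that epimer, weighted by the carbon's relaxation and nuclear Overhauser enhancement. Pulsing every 1.9 seconds or so could saturate signals, so I wonder whether the epimers respond unequally. But I am comparing corresponding protonated carbons in molecules of nearly identical size and shape. Their T1 values should be similar, roughly a second or less on the steroid framework, and 45° pulses leave little saturation. Enhancement should also largely cancel within each pair.

Moving from 51:49 to 57:43 requires a relative response change of about 27%, whereas I would expect a few percent at most. Any such bias would also apply to both lots in the same solvent, so identical lots would still read alike.

Could an impurity lie under one peak? At under 1% of the material, it could not supply six points, especially across several carbon pairs.

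I conclude that the lots really differ in epimer composition, at about 51:49 and 57:43 22R:22S, probably through differences in acetal formation or crystallisation. The certificates do not conflict with that, because total budesonide counts both epimers together.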